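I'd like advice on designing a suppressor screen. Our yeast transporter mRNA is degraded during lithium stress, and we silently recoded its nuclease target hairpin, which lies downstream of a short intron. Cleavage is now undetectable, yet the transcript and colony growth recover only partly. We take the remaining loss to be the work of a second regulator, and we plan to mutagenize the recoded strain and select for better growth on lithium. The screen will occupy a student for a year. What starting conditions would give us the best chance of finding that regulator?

Rescue in a recoded strain reflects both the decay signal you removed and any signal you accidentally added. Silent changes can form a splice acceptor, allowing an upstream donor to route transcripts into spliceosome-mediated decay. Your remaining loss might therefore exist only in this strain, and the screen could return splicing and exosome mutants that merely undo your edit's side effect. Validate the parent strain first.

Begin by examining the recoded bases in context. Look for a newly formed pyrimidine, adenine and guanine in succession, especially following a plausible branch point and a run of pyrimidines. Redesign the codons if necessary.

Next, make the most informative comparison, a strain missing a few codons at the hairpin's tip with its reading frame intact. Establish that the transporter still works and that a northern blot shows no cleavage.

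Then search both strains for junctions by RT-PCR. Put one primer ahead of the candidate donors, including cryptic ones, and the other past the edit and all native acceptors. Sequence any surprises, using a nuclear exosome mutant to preserve unstable products.

Now mutate the donor in the wild-type, recoded and deletion backgrounds. If the deletion outgrows the recoded strain, and losing the donor erases the difference while doing little by itself, your edit probably supplied the extra decay. The deletion background helps separate this from effects on normal splicing or nuclear retention.

Finally, repeat at several lithium doses and times, tracking intact RNA and intermediates from both routes, since their balance can shift with stress. Use growth rates, as spots will not size the remaining defect.

Screen only if a worthwhile defect persists in an allele free of new junctions, and use that allele under those conditions. If your original strain has no new junctions and matches the deletion, keep it. Nobody knows how common this artifact is, as it rests on one yeast gene.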